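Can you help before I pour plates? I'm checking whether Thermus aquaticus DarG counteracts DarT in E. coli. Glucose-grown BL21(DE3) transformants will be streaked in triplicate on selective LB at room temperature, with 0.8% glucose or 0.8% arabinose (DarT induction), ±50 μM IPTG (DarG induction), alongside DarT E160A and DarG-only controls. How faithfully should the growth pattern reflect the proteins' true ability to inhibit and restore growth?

I start from what this kind of plate assay relies on. It was developed largely with proteins from mesophiles, and it assumes that they fold in E. coli, work at the plate temperature and find their target there. Thermus aquaticus grows at around 70 °C, so I wonder whether its enzymes will be too sluggish at room temperature. They may well be slower, but DarT ADP-ribosylates thymidines in single-stranded DNA, which every replicating cell exposes, and a modest number of lesions can impede replication. It would have to be almost inactive for induced expression to do nothing. DarG both removes the modification and binds DarT, and T7-driven expression should supply plenty, with cool growth favouring soluble protein.

Next I ask whether the host could be unusually vulnerable. A repair-deficient cloning strain might exaggerate DNA damage, but BL21(DE3) is RecA-proficient. Its lack of Lon and OmpT may alter protein levels, but that would hardly create an inhibition that disappears with the catalytic E160A substitution. That control also covers the burden of expression.

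My remaining thought is that DarG will leak somewhat once glucose is absent, which could give some growth on arabinose without IPTG. To erase the contrast, though, basal DarG would have to keep up with strongly induced DarT. I think slight softening is more likely than full rescue. If those streaks did grow well, DarT with an empty partner vector would show whether leakage was responsible.

So I would pour the plates as planned and expect a faithful qualitative pattern. Everything should grow on glucose, active DarT should give little or no growth on arabinose alone, and adding IPTG should restore growth where DarG is present. The E160A and DarG-only controls should grow throughout. I would allow roughly two to four days and read the streaks as evidence of inhibition and rescue, without inferring rates at the enzymes' native temperature.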